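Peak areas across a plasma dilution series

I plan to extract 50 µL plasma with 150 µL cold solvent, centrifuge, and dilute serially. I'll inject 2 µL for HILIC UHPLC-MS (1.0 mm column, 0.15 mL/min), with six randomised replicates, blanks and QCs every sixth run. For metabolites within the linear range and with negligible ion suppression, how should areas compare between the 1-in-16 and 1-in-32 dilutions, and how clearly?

A 1.0 mm column is more sensitive than a conventional one to dead volume, injection solvent and flow fluctuations, so the first thing to consider is whether its peak areas will be repeatable enough. Here, 0.15 mL/min is comfortably within the range of a UHPLC pump and supports stable electrospray. It gives the same linear velocity as roughly 0.66 mL/min on a 2.1 mm column. A 2 µL injection is also routine for an autosampler. Any modest band broadening changes peak shape much more than integrated area, and both dilutions share it.

To obscure a twofold difference, the scatter would have to reach several tens of percent. For well-detected metabolites, a rough expectation is a coefficient of variation of 5 to 15%. With six replicates per dilution, that gives a standard error of about 3 to 9% on the ratio of the means. Randomisation keeps drift from systematically favouring either dilution, and the QCs let you track it.

The 1-in-16 samples should therefore give about twice the blank-corrected peak area of the 1-in-32 samples, a difference of one unit on a log2 scale. Most measured ratios should fall roughly between 1.7 and 2.3. Metabolites near the quantification limit will be noisier, but for the rest, the two sets of replicates should separate clearly, with little or no overlap.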